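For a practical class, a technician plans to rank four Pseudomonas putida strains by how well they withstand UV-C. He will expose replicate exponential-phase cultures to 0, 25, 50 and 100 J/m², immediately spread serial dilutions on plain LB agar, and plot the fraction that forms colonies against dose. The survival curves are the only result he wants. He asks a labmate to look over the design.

The design suits its purpose. An exposure of 100 J/m² causes trouble in P. putida when induced mutants are being counted, since it can conceal a response that shows clearly at 5 J/m². This class scores no mutants. The loss of colony-forming cells is exactly what he intends to measure, and his series measures it directly, so a low-dose mutagenesis retest would add nothing. He should go ahead, divide each viable count by the matching unexposed count, and rank the strains by their curves.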